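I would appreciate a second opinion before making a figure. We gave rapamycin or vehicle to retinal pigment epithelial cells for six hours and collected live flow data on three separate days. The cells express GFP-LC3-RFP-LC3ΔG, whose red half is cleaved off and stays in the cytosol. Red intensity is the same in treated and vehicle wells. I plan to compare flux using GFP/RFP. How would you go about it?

Use the ratio as planned. Trouble comes with tandem mCherry-GFP-LC3 when the red protein enters lysosomes and is degraded, so dividing by it hides part of the response. That calls for separate colour scores corrected against an LC3-free line. Your red protein is not attached to autophagosomes, and its level has held steady.

Gate live singlets, compute GFP/RFP per cell, and express each well's median relative to that day's vehicle. A decrease that bafilomycin A1 prevents supports increased flux. Reference stability varies among labs, so recheck red if you extend the exposure.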